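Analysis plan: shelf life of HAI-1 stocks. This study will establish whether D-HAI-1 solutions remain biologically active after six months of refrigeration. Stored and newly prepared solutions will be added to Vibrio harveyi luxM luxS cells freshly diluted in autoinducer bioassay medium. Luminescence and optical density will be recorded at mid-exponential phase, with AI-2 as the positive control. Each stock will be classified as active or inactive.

Activity will be judged by enhancement of 0.2 µM AI-2, whose blank-corrected light per optical density should roughly double with 0.1 µM HAI-1. Darkness without AI-2 will not fail a stock. Even fresh HAI-1 should give only around 0.1% of AI-2's light, because receptors lacking their signals maintain repression. Overnight readings will be analysed separately, since endogenous CAI-1 may contribute by then. Because these responses are inconsistent across laboratories, we will first verify them with fresh material at both times.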